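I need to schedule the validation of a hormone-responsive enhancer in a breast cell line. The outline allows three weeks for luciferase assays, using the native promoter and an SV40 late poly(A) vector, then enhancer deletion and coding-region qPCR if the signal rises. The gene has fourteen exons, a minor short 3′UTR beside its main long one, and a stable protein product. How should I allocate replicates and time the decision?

The decision hangs on an assay in which one step is already saturated. Replication reduces noise, but can't recover an effect that the design excludes. SV40 processes virtually every transcript, unlike this gene's probably weak proximal site, so I could get a very precise negative and cancel the deletion wrongly. Coding-region qPCR would then be no rescue, as it pools the isoforms.

There is limited but direct evidence that enhancers can lift mature mRNA output through cleavage alone. I'll therefore spend week one replacing SV40 with about 100 bp around the proximal site. Then I'll run both endings, with and without enhancer, side by side in three independent equimolar transfections. The decision waits for all four constructs. For the deletion, I'll book long-isoform and total mRNA assays, with and without hormone.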